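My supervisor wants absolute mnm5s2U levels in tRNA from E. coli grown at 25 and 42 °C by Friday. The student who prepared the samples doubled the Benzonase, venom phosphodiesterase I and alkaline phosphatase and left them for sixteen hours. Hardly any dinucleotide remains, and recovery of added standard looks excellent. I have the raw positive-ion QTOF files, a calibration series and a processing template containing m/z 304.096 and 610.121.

That template needs m/z 458.1. Pushing this digestion can turn some dinucleotide into an unknown product 154 Da above mnm5s2U, and added standard skips that cleavage, so neither reassuring check excludes an undercount. I'll pull 458.1 ± 0.2 over the full gradient and check isotopes, base fragments and an enzyme blank. Support for this product is only qualitative, so my own files must decide whether it matters. I'll total all three forms, dividing each area by its own response factor. If the extras are appreciable and I can't calibrate them, Friday's free-nucleoside figures are lower bounds.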